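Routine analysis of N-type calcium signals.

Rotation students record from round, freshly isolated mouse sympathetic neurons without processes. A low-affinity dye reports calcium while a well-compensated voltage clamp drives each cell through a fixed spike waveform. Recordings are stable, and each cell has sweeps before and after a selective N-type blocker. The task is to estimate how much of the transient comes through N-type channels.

1. Calculate 1 − drug/control from each cell's averaged ΔF/F amplitudes. This can mislead when a blocker reshapes a free-running spike and changes influx through other channels, but these compact cells are clamped to one waveform.
2. Report the mean as the approximate N-type share, because block is selective and voltage is unchanged. No voltage dye or potassium channel block is needed.
3. Revisit this choice if you switch to current clamp. Evidence for spike reshaping is mixed across preparations, so you would then need to check the spike where you image.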